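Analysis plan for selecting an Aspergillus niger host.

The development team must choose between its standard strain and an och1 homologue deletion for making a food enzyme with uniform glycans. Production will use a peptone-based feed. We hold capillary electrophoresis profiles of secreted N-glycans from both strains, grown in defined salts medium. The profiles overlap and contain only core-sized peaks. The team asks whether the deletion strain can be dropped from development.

The decision will wait for profiles from the production feed. A parent that leaves this pathway unused in defined medium would match the mutant, yet could extend its glycans during manufacture. Such medium dependence occurs in A. fumigatus, but must be checked in our host.

We will grow the parent, deletion and a gpdA-driven complement in production feed, defined medium and Sabouraud broth. Each medium will come from one batch and have an uninoculated blank. Total secreted N-glycans will be read against Man5 to Man9 standards and well beyond them.

Peaks will count as gene-dependent when present in the parent, absent from deletion and blank, and restored in the complement. Mass spectrometry and mannosidase digestion will confirm their identity.

If such peaks occur in production feed, we will retain the deletion. If only the complement makes them there, the enzyme is functional but apparently unused, and the standard host is acceptable for that feed, subject to checking the purified product. If all strains match, we will examine expression and redundancy first.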